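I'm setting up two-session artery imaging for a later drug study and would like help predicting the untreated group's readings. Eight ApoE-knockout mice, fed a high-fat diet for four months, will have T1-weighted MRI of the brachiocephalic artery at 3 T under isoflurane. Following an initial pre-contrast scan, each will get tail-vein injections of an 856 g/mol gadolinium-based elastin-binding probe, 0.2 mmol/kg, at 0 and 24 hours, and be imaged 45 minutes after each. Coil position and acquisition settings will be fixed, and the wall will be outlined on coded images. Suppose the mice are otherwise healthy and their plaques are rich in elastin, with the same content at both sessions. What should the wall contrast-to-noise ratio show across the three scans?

What brightens the wall here is gadolinium shortening the T1 of nearby water. The scanner cannot distinguish freshly bound probe from leftover or unbound probe, so I want to weigh those other sources.

My first thought is carry-over into the second session. At 856 g/mol, this agent is readily filtered by healthy kidneys, and its plasma half-life in mice should be roughly tens of minutes. Binding to elastin is reversible, so the wall should empty over hours as blood levels fall. To retain even a fifth of the first load at the second session, the wall would need a half-life of about ten hours, which seems too long for this kind of probe. I therefore expect little residual signal or occupation of binding sites.

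Could unbound probe in blood or plaque fluid supply the contrast? It will contribute a little, but by 45 minutes much has cleared while bound probe remains. If there were no elastin to bind, I'd expect only weak enhancement, well below that of these elastin-rich plaques. With identical dose and timing, that background should also be alike on both days.

So I expect low wall contrast-to-noise before contrast, a marked rise 45 minutes after the first injection, and about the same elevated value after the second, with some repositioning scatter but no systematic accumulation or decline. A quick scan just before the second dose, if you wanted to document washout, should read close to baseline.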